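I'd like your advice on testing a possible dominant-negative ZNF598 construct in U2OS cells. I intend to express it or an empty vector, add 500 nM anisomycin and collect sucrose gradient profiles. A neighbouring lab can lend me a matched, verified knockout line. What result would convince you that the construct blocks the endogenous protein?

Most people would look for vanishing halfmers, but anisomycin-treated human cells can keep them without ZNF598, so a successful block could look like failure.

Borrow the knockout. Profile it alongside vector and construct cells, with and without anisomycin. Calculate each group's treated-minus-untreated change in polysomes, 60S and 80S, noting halfmers separately. ZNF598 loss can dampen the polysome fall and both rises without abolishing them. Use whichever changes clearly distinguish vector from knockout.

If the construct pushes those toward the knockout and does nothing further in knockout cells, conclude that it suppresses the ZNF598-dependent response.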